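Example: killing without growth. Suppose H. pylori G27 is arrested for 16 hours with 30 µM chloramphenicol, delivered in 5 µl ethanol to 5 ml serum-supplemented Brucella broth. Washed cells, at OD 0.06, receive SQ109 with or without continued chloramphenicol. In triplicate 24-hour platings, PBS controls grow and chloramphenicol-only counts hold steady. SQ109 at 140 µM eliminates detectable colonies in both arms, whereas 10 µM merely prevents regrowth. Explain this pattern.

Chloramphenicol at 30 µM, roughly 10 µg/ml, stops translation reversibly. The steady counts under continued treatment show that the cells remain viable without net growth, while growth in the PBS controls shows that washing releases the arrest. The question is whether anything those controls miss could imitate killing of arrested cells.

Ethanol is one candidate, since it can stress bacteria and disturb membranes. However, 5 µl in 5 ml is only 0.1%, far below the percent-level concentrations normally needed for killing. The chloramphenicol-only cells survive it, and SQ109 also eliminates colonies in the arm from which it has been washed out. The solvent cannot reasonably explain the pattern.

A subtler possibility is that SQ109 travels onto the plates and prevents survivors from forming colonies, which drug-free controls would not reveal. Even 100 µl of undiluted 140 µM culture, once dispersed through roughly 25 ml of agar, gives only about 0.6 µM. Local exposure would briefly be higher, but serial dilution removes it. With a starting population of roughly ten million cells per ml, substantial survival would still show up on the diluted plates. Carryover could hide a few survivors, but could not account for the collapse.

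The pattern therefore indicates concentration-dependent action. At 10 µM, SQ109 is essentially bacteriostatic, so it prevents released cells from resuming growth and has little visible effect on cells already arrested. At 140 µM, it is bactericidal, reducing culturable cells below the detection limit without requiring growth or ongoing protein synthesis. This fits a lipophilic amine damaging membranes or collapsing the ion gradients that even nongrowing cells must maintain, although the experiment does not identify the target. The single 24-hour endpoint also leaves open whether arrested cells die more slowly.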